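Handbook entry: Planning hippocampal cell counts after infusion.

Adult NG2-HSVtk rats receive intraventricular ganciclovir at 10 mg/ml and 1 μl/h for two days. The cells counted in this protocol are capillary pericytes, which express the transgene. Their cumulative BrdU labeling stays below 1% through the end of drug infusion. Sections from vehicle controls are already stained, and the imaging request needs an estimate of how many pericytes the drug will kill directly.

1. Check whether division rises during treatment, because ganciclovir mainly kills dividing cells. NG2 glia divide to replace dead neighbors, which probably explains why this regimen removes over 99% of them. These pericytes remain quiescent, so that escalation does not apply.
2. Estimate survivors as control count × (1 − fraction dividing during exposure), since only that fraction is vulnerable. Expect almost no direct loss.
3. Compare pericyte counts and coverage with vehicle sections, because outcomes vary among labs.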